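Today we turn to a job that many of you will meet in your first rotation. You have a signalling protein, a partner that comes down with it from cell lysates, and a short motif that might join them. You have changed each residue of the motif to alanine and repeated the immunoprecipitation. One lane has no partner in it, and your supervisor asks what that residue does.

Most of you would check expression and solubility, then announce a contact. But many signalling proteins have an off switch, an inhibitory phosphorylation site, and a substitution hundreds of residues away can drive up its phosphorylation. The protein is present, soluble and switched off, and your lane is just as empty.

So look up whether your protein has such a site. If it does, make every candidate mutation twice, once with the site intact and once with it changed to alanine. Include wild type and the site mutant alone. Run them together, and blot the precipitates for bait, partner and phosphorylation at that site. Divide the last two by bait.

Now, judge singles against wild type, but doubles against the site mutant, because lifting inhibition may improve binding by itself. Did phosphorylation climb, and did the double regain its partner? Then your residue probably works through regulation. Partial rescue allows both roles. If binding fails on both backgrounds, you may have a contact, although you still have to exclude misfolding.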